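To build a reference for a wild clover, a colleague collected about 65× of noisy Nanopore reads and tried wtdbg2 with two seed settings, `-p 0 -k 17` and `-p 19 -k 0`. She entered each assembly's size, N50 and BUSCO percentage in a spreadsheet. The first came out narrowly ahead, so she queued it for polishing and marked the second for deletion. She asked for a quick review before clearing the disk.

The spreadsheet cannot show that the second assembly is dispensable. Two nearly equal percentages may describe different sets of genes. That is a real possibility here, because one run seeded overlaps with ordinary k-mers and the other collapsed homopolymers first. Such runs can fail in different regions, allowing their combination to surpass both.

Before deleting anything, she should open the two BUSCO full tables, collect the identifiers marked Complete or Duplicated, and count those exclusive to the second run. Dividing by the size of the lineage set gives an approximate upper limit on the gain, though some genes will not transfer. A whole-genome alignment will reveal whether that run also crosses breaks in the first.

If either check shows something useful, I recommend quickmerge with the first assembly as query, `-ml 10000`, and `-l` around the second's N50. The benefit is not established for clover, so she should compare all three at one polishing stage. The merge earns its place only through more complete genes and longer contigs, with duplication and total length still reasonable.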